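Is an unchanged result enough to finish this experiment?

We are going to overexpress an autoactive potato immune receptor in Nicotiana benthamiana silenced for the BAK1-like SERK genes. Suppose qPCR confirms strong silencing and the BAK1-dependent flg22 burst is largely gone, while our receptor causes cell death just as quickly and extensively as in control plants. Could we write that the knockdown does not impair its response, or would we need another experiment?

Best answer: You could write exactly that.

Extra work becomes necessary when a response weakens and someone wants to attribute the loss to signalling. With Arabidopsis SOBIR1 transiently overexpressed in N. benthamiana, for instance, SERK silencing reduces both cell death and the amount of receptor protein. A healthier patch then has two possible explanations, and you have to measure the receptor before choosing between them.

In your scenario, death keeps its full speed and extent. There is no lost response for a receptor shortage to explain. Whatever amount of receptor those leaves make, it is enough to do the job, and your qPCR and flg22 results would already show that the silencing worked. You can skip the abundance blot.

Analyse the scores as you normally would, with plants as replicates, and show the time course beside the two silencing controls. Describe the treatment as a knockdown, state that the receptor's cell death response was unaffected by it, and go on to write up the figure.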